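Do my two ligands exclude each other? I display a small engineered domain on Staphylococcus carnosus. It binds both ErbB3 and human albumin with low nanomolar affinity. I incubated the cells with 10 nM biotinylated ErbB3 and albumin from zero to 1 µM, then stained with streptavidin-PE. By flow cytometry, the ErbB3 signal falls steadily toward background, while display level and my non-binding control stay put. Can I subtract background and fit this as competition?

Best answer: Yes, the ordinary analysis suits these data.

The time to distrust a flat baseline is when albumin reaches hundreds of micromolar, as it does in plasma. There it can brighten target-binding cells while leaving non-binders unchanged, so you need an unrelated binder of the same target at every concentration. Your series ends at 1 µM, far below that range. A collapsing signal is also just what you would expect from a tight albumin binder that cannot hold both partners at once.

Subtract the background, divide by display level, and compare the curve with occupancy = T/[T + Kt(1 + A/Ka)], multiplied by a fluorescence scale factor. T and A are free ErbB3 and free albumin, and Kt and Ka are their respective dissociation constants. Fix Kt from an ErbB3 titration without albumin, and keep both ligands in excess over displayed sites so that added concentrations approximate free ones.

If the fitted Ka agrees reasonably with the known albumin affinity, report the result as consistent with mutually exclusive binding.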